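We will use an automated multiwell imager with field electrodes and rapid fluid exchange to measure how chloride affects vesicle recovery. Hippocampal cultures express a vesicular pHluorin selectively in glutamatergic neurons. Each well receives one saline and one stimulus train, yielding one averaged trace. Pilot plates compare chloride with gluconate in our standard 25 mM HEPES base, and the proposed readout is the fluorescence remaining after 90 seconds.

The plate layout will cross three anions (chloride, gluconate and non-buffering methanesulfonate) with two HEPES concentrations (5 and 25 mM). A shared base solution is insufficient because lowering chloride makes final vesicle pH depend on the buffer taken up from the well. Gluconate wells could therefore stay bright in 25 mM HEPES yet recover completely in 5 mM.

Every plate will carry all six conditions, with salines added shortly before each well is read. We will normalise traces between baseline and the end of stimulation and fit an exponential with a free plateau, since a single late reading confuses slow recovery with incomplete recovery.

Parallel wells will receive MES saline at pH 5.25 immediately after stimulation. Protected fluorescence, imaged at about 5 Hz, will give the acidification rate. Unstimulated wells will establish background and exchange speed.

We will call an effect chloride-dependent only if it holds with both substitutes at both HEPES concentrations. We expect slowing to qualify and the plateau to fail, but prior evidence is sparse, and the layout tests both expectations.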